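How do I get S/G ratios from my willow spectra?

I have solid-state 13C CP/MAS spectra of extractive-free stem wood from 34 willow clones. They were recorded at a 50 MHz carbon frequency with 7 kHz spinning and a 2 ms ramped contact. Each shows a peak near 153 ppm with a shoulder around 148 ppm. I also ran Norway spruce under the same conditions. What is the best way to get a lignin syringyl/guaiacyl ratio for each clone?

Most people would scale the spruce spectrum to the 148 ppm shoulder, subtract it, and call the remainder S. That ranks clones roughly correctly, but expect it to halve the ratios and compress their range. The likely reason is that softwood G lignin has its own shoulder near 153 ppm, which hardwood G does not match, so you subtract real S signal. Use constrained peak fitting instead.

1. Place a peak near 153 ppm for S carbons 3 and 5, and peaks near 148.5 and 146.5 ppm for G carbons 3 and 4. Include any neighbors overlapping your window.

2. Start with pseudo-Voigt shapes, 90% Gaussian and 10% Lorentzian. Take positions and widths from two-dimensional carbon correlation spectra of 13C-enriched wood if available. Estimating widths from your spruce and most S-rich willow is a reasonable but untested substitute.

3. Fit one representative spectrum, letting positions move only about 0.1 ppm from established values and allowing small width and shape changes.

4. Lock every position, width and shape, then fit all clones with only amplitudes free. This is essential because overlapping peaks readily trade area.

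5. Calculate S/G = A(153) / [A(148.5) + A(146.5)] from the fitted areas. Each unit contributes two carbons, so no correction is needed.

6. Repeat everything about seven times from different starting conditions, varying the Gaussian fraction from 90% to 10%. Report the mean and standard deviation. Expect a deviation of about 0.1–0.2, which reflects fitting sensitivity rather than accuracy.

Equal S and G cross-polarization efficiency is reasonable at your settings. At higher fields or faster spinning, verify it or use multiCP.

The evidence comes from poplar and results vary between labs, so inspect residuals at your highest and lowest ratios and run HSQC on several clones. Agreement is only supportive, since HSQC is semi-quantitative. Avoid calibrating against thioacidolysis, which samples only ether-linked units and tends to read high.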